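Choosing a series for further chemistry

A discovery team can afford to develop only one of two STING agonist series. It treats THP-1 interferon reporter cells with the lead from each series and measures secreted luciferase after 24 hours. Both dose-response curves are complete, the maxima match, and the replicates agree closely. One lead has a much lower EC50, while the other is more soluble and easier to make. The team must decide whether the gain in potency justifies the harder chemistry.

Repeat both full curves at 8 and 24 hours under matched conditions before choosing a series. Secreted luciferase accumulates, and a slow agonist can keep gaining apparent potency after a fast one has nearly settled. The advantage being weighed could therefore change tenfold or more with readout time, however clean the curves look. Evidence for such large changes is narrow, so measure your own pair.

Extend the dilutions to allow a hundredfold shift, and confirm that the early curves define both plateaus. Calculate R = EC50_B / EC50_A at each time and S = EC50(early) / EC50(late) for each lead. Across independent experiments, test whether log(S_A / S_B) differs from zero. Also compare onset by following STING phosphorylation, normalized to a loading control, over the first several hours. Dose each lead at its own EC80, noting which readout defined it.

If the shifts are similar, weigh one ratio, valid for that window, against the chemistry. Otherwise, add time points and ask whether the same series wins at each, treating no single ratio as the true advantage.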